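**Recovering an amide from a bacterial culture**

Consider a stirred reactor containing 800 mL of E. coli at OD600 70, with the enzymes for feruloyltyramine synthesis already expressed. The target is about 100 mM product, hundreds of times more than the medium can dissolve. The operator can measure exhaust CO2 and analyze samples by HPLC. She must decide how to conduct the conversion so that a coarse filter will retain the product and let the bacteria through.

The most important choice is to let the product nucleate by itself. Conventional practice favors seeding, but here pure crystals or crude precipitate can impair filtration while leaving the titer and initial respiratory drop unchanged. Growth may be spread over many small particles, although this is unconfirmed. The evidence is sparse, and any seeding scheme should be judged against unseeded broth by filtration time and recovery.

Maintain defined salts medium at pH 7 and 22–28 °C, supplying ferulic acid at about 5 mM/h with 10% excess tyramine. Dissolved product will approach ten times its solubility before falling. Carbon transfer roughly halves, then recovers within about five hours. Persistent depression with substrate accumulation requires a slower feed if early, and harvest if late.

Precipitated product equals total product, assayed after dissolution at pH 11, minus supernatant product. Vacuum-filter the broth fresh through 16–40 µm sintered glass, wash once or twice with 30–50 mL of 2% HCl, and dry. Determine filtrate loss and mass purity. Related amides need separate testing, as some clog even unseeded.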